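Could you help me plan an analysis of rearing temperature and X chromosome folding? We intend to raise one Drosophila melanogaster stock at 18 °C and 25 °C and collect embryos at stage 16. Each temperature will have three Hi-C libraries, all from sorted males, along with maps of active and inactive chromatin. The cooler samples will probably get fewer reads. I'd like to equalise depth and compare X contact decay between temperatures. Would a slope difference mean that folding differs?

Yes, provided it exceeds replicate variation and you compare like chromatin with like. Slopes on the male X need extra care when they are set against autosomes or a female X, because a lone chromosome is then being compared with paired homologs. All your libraries are male, and you are comparing X with X. It is unpaired at both temperatures, so you need no pairing control and can go ahead as planned.

1. Map and filter all six libraries with the same settings, so that processing adds no differences of its own.
2. Downsample raw reads until X coverage is equal across libraries. This deals with the lighter sequencing of the cooler samples.
3. Build contact matrices in 25 kb bins. Balance the X separately in each library, with the first two diagonals excluded.
4. Use your chromatin maps to pick regions that are active at both temperatures and regions that are inactive at both. Contacts decay more slowly in active chromatin, so pooling everything could confuse a change in the mix of states with a change within one state. List regions that switch state separately.
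5. For each set of regions in each library, calculate the median signal P at every separation s. Fit log P = a + b log s from 50 to 375 kb, and record b. A less negative value means slower decay.
6. Within each state, set the three slopes from 18 °C beside the three from 25 °C, and judge the gap against the scatter among libraries from the same temperature.

If the gap lies within that scatter, report no detectable change over this distance range. If it clearly exceeds the scatter, report that X folding differs with rearing temperature, giving the direction and the chromatin state involved.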